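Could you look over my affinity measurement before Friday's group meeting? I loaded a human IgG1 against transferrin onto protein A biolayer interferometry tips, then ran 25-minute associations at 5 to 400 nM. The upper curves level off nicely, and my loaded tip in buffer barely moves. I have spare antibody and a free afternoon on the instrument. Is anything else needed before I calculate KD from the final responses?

Yes, check that those plateaus are equilibrium. Some antibodies leave protein A faster once antigen binds, so shedding can cancel continued binding. Your steady buffer tip never meets transferrin and cannot reveal or correct this.

Run equally loaded tips in 400 nM transferrin, an unrelated protein, and buffer for up to two hours. If only the transferrin raw trace falls faster than the buffer trace, even while staying above it, remeasure with the antibody covalently attached to amine-reactive tips. Trust your original plateaus only if covalent coupling reproduces the shapes and constants.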